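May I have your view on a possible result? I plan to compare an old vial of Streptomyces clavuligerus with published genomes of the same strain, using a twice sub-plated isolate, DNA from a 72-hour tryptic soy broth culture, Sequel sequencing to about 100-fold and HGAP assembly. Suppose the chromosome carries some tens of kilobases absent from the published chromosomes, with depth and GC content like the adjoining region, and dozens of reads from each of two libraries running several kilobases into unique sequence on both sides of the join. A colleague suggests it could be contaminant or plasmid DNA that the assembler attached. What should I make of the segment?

The obvious reading is that your isolate's chromosome really contains a segment that the published assemblies lack.

Your colleague's explanation would require the assembler to have made a false join, which is worth considering in a species with large linear plasmids. A false join usually sits at a repeat that reads fail to span, or rests on a few chimeric reads. Contaminant DNA would also tend to differ in depth or GC content. A low-copy plasmid could match on both, so the spanning reads are the deciding evidence. You have dozens of single molecules anchored for kilobases in unique sequence on both sides of the join, from two libraries. Random ligation chimeras would not recur at one position, and a separate plasmid or contaminant would not produce such reads.

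Whether the published versions lack the segment through deletion during passage or incomplete assembly is a separate question, as is its ancestral origin. The obvious reading holds, and you can report it as part of your isolate's chromosome.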